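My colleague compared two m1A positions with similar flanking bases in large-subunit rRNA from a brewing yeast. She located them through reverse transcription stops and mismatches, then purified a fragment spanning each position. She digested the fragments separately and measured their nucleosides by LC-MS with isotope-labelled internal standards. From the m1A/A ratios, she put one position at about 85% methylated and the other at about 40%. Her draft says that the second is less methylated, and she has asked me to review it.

Her conclusion follows from her measurement. Comparisons like this go wrong when the percentages come from stops and mismatches. Reverse transcriptase sometimes reads m1A as ordinary adenosine, and it can do so much more often at one site than at another with similar flanks. A weak signal then cannot establish low occupancy, even after calibration against short matching oligonucleotides.

She used reverse transcription only to find the positions. Her quantities came from LC-MS of separate fragments, where no polymerase is involved. After digestion, m1A from either position is the same free nucleoside, so its former surroundings cannot hide it.

The review therefore needs only the usual checks of the calculation.

1. Confirm from her purification records that each fragment is clean and covers just one m1A position. Contaminating RNA would alter the ratio.

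2. Convert peak areas to molar amounts of m1A and A using the internal standards, and check that both fall within the calibrated range.

3. Multiply each m1A/A ratio by the number of adenosines in that fragment to obtain moles of m1A per mole of fragment. For a short fragment, use m1A/(A + m1A) and count the modified position among the adenosines, because it makes up an appreciable share.

4. Add the two occupancies and compare them with the intact rRNA, if she measured it. If these are its only m1A sites, her figures predict about 1.25 moles per mole.

5. Compare the difference with the uncertainty. An error of roughly 10% is normal for this measurement, and the gap between 85% and 40% is far larger.

With those routine items in order, I would approve the sentence as written. The second position is less methylated in this preparation, by about half, and she needs no calibration of the reverse transcriptase to say so.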